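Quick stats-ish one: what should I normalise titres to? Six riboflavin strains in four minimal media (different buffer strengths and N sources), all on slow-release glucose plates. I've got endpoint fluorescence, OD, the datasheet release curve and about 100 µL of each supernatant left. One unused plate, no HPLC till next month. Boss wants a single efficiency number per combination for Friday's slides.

Normalise to glucose consumed and report mg riboflavin per g glucose. Don't take the glucose from the datasheet, though. Release from standard silicone plates depends on osmolality, pH and ammonium, so your media probably received different amounts of feed. Ammonium can roughly halve the measurable glucose compared with urea or potassium nitrate, so an apparent nitrogen effect may really be a feed effect. Some formulations are barely affected, and your spare plate can measure that before Friday.

1. Fill it with the four sterile media, nitrogen sources included, matching the original volume, temperature, shaking and seal. Ideally it should be from the same lot.
2. Harvest three separate wells per medium early, midway and at your original endpoint, noting volumes to correct for evaporation. If the full duration won't fit, run as long as you can and label the extrapolation as an estimate.
3. Measure glucose with an enzymatic kit, diluting into range and making standards in each medium.
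4. Assay about 10 µL of each saved supernatant too, with a sample blank for the yellow colour. Substantial leftover glucose means that culture wasn't glucose limited at harvest, so flag it.
5. Divide riboflavin per well (titre times final volume) by glucose released, plus any starting glucose, minus the residual.

Check the titres as well, because riboflavin fluorescence falls in acidic samples and flattens at high concentration. Dilute 10 µL of supernatant at least twentyfold in pH 7 phosphate buffer and read it against riboflavin standards, keeping everything away from light. Spot another drop on pH paper, since weakly buffered ammonium cultures may have acidified, which also makes their cell-free release estimate less exact.

If you can't get a glucose kit in time, a DNS reducing sugar assay will do for the cell-free wells. Failing that, show each titre as a percentage of a reference strain in the same medium, which ranks strains fairly but doesn't compare media. Titre per OD is best kept as a secondary figure because it flatters poor growers.

For the slide, use a six by four heatmap of yields, footnoted "glucose supply estimated from cell-free release in each medium".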